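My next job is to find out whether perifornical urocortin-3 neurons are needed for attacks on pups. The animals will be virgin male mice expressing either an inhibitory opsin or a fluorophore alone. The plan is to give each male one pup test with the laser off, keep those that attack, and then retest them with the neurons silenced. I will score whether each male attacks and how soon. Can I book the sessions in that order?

These data come from meeting pups repeatedly, so each male brings his first encounter into the second, and I should consider what that carries over. It matters when these neurons are activated in virgin females. After one unstimulated pup test, they keep retrieving under stimulation that would otherwise suppress it, probably because they have learned to parent. With them I would stimulate from the first encounter.

But I am silencing the cells in males that attack. In these animals, silencing still reduces attacks after a laser-off session. That session also does a necessary job, since I cannot measure a loss of aggression in a male that was never aggressive.

I will fix the inclusion rule beforehand and apply it to both groups, with the same session spacing and light delivery. Any bitten pup comes out immediately. I will compare the groups on the proportion attacking and on attack latency, censoring males that never attack during the retest. I am booking the laser-off session first, as planned.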